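When a receptor still binds a glycoprotein after periodate has attacked its sugars, it is easy to conclude that sugars were never involved. In fact some resist the treatment, and binding can even increase, possibly because these survivors become easier to reach.

It is just as easy to suppose that a receptor with an "uncoupling" mutation will give a flat trace. Overexpressed β2 adrenergic mutants can give sizeable calcium responses, probably by amplification of scant remaining function. In each case, a partial loss has been mistaken for a complete one.

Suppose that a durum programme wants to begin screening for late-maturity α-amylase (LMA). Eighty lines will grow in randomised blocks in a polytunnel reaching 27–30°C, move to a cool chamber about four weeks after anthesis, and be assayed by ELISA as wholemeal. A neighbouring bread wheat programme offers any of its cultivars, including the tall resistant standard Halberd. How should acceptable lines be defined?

Halberd would stand where the oxidised protein and the mutant receptor stood, as a negative by reputation. That reputation was earned without chilling. Any enzyme induced in it would loosen the limit, and susceptible durums could advance as sound.

In glasshouse bread wheat, tall standards with 7B (LMA-1) resistance can become positive after a summer shock, for reasons not established. Prior warmth can strengthen induction and reorder lines, even though warmth alone suppresses LMA in semi-dwarfs. Laboratories do not all agree, and extension to durum in a tunnel is conjecture, so begin with a pilot.

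Grow replicated shocked and unshocked sets of Halberd, susceptible controls, candidate durum negatives, and Hartog and Janz, two bread wheats that normally stay low after shock. Keep at least two negatives that scarcely change while shocked susceptibles read clearly higher, and verify them again in every run. Take their shocked mean log optical density plus three standard deviations as the limit to validate, and use Halberd only to gauge the baseline and the severity of induction.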